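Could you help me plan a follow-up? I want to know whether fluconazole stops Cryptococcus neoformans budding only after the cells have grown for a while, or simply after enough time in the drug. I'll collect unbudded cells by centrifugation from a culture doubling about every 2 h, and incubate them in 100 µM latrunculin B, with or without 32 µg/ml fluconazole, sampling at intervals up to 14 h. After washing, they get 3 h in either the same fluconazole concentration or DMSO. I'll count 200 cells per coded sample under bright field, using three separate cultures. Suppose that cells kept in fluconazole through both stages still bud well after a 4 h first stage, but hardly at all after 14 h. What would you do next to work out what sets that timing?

Let's start with what the cells do during the first stage. Latrunculin B prevents budding, but cells can keep enlarging without polarized actin. Our 14 h cells have therefore probably both grown more and spent longer in fluconazole than our 4 h cells. Growth could dilute existing ergosterol while synthesis is blocked, or a slow drug effect could accumulate regardless of growth, and both predict this result.

Could 14 h without normal actin simply leave cells unable to bud? That is about seven normal doubling times, so some damage is plausible, but it would have to abolish nearly all recovery to explain the result. We already have the test in the cells given latrunculin alone and released into DMSO. If they bud well, that explanation goes. Those given latrunculin alone and then fluconazole also tell us whether enlarged, long-arrested cells are just immediately drug-sensitive. Latrunculin is generally reversible, so provided these arms recover, we can attribute the loss to prolonged fluconazole exposure.

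Next we should vary growth while holding exposure time fixed. We repeat the first stage in full medium and in carbon-limited medium that largely stops enlargement, each with and without fluconazole, then release everything into full medium with fluconazole or DMSO. We measure cell diameters to confirm the difference in growth, and ergosterol and its precursors in parallel samples. Because starvation can itself alter drug uptake and recovery, we confirm with a second restraint, such as low-dose cycloheximide, comparing each with its own fluconazole-free control.

Then we plot budding against both hours in drug and surface area gained. If restrained cells still bud after 14 h, and the curves coincide when plotted against growth, growth sets the timing. If they fail on schedule without enlarging, elapsed time does. I'd expect growth dependence through ergosterol dilution, but this comparison is what would establish it.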